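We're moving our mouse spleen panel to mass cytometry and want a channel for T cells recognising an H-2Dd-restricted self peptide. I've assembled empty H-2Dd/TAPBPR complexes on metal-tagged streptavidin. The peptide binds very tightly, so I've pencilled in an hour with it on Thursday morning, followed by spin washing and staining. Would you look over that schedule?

Tetramer signal depends on peptide occupancy whatever the label, and chaperoned H-2Dd fills slowly even with tight binders. After an hour, TAPBPR stays bound through repeated washes. Expect to need around 2.5 times more reagent for half-maximal staining, though that estimate comes from one peptide and needs checking by titration on your instrument.

Start on Wednesday instead. Add peptide in tenfold molar excess over MHC monomer and leave it overnight at 4 °C. Block with biotin, wash, and run SDS-PAGE alongside peptide-free material. Stain once TAPBPR's 45–50 kDa band is absent.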